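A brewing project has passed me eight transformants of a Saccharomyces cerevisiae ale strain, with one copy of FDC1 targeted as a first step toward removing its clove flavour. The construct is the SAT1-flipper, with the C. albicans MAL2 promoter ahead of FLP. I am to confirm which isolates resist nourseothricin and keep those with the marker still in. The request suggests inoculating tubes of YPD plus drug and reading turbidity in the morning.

A clear tube could make me discard a correct isolate. This cassette supports S. cerevisiae poorly in nourseothricin broth, probably because leaky FLP expression keeps removing the marker, yet it supports growth on selective agar. I will therefore streak all eight beside the untransformed ale strain on YPD plates with 10 or 75 µg/mL nourseothricin. After two to three days at 28–30 °C, I will score them at a dose that stops the parent and maintain the positives on that agar. The observation comes from W303, so growing one PCR-confirmed isolate both ways will show whether ours behaves alike.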